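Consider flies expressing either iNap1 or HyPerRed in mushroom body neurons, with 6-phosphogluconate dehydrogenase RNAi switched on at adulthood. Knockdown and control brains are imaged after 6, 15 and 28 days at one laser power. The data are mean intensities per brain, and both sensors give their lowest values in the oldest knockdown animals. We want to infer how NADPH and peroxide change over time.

Write the intensity as F = B + A × f(c), where B is background, A is the amount of functional sensor, and f(c) is its brightness at analyte concentration c. Comparing knockdown (k) with control (w) gives

(Fk − B)/(Fw − B) = (Ak/Aw) × f(ck)/f(cw).

This reflects the analyte alone only if Ak = Aw. Age matching cancels ordinary fading, but prolonged redox disruption may drive Ak toward zero. Both sensors then darken, although oxidative stress should raise HyPerRed while lowering iNap1 excited at 405 nm.

Such loss is sparsely documented and its onset is unknown, so it must be tested. Measure B in sensorless brains. Then force c from low to high, which gives

ΔF = A × [f(high) − f(low)].

A clear response shows that functional sensor remains. Apply peroxide followed by pyruvate for HyPerRed, and cumene hydroperoxide followed by NADPH for iNap1, to permeabilized tissue of every genotype and age. Compare only ages at which all groups are visible and respond.

When A vanishes, F contains no information about c. Count those brains as unmeasurable, and assess late damage with a quantity independent of A, such as 4-hydroxynonenal staining divided by N-cadherin staining.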